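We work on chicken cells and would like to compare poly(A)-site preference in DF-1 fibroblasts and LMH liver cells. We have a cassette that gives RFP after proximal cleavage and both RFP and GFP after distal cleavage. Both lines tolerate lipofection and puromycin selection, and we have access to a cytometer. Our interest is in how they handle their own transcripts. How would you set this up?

Decide first where the cassette will reside, because it has to represent chromosomal genes in two different backgrounds. A sensor removed from the context of its target can pass routine checks and still make unlike samples resemble each other. If you chose a quick transfection, the risk would be too small a gap between DF-1 and LMH, and a missed difference between the lines.

Mammalian poly(A) reporters can fail in just this way when used transiently, while integrated copies can recover the endogenous difference. With little evidence and no known cause, I can only suspect that chicken cells do likewise.

I'd use piggyBac, with a doxycycline-inducible promoter, rtTA and puromycin resistance. Generate three independent pools per line, and do the same for a control without the proximal site. Select for about two weeks, then pilot 24–72 hours of induction to find a stable ratio. Compare control-subtracted log2(RFP/GFP). To settle the suspicion, run a transient arm too, and see which better matches endogenous isoform ratios from 3′-end sequencing.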